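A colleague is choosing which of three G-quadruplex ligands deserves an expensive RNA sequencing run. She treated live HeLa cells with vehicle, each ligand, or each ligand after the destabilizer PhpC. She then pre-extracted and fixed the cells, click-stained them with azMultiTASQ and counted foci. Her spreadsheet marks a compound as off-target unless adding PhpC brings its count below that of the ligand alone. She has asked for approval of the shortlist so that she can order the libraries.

The order should wait, because this rule could discard a good ligand. With this staining, PhpC itself can increase foci, by roughly half in the nucleus and four- to fivefold in the cytoplasm. A strongly suppressed ligand response could therefore still leave a high total. Evidence for this rise is limited, so she needs to measure it herself.

She should run vehicle (V), ligand (L), PhpC only (P) and the combination (PL) together, giving 20 µM PhpC an hour before a four-hour ligand treatment. For each compound, compartment and independent repeat, she should calculate R = (PL/P)/(L/V) from mean counts, then test log R against zero across repeats.

A compound earns its place when L/V clearly exceeds one and R is below one, meaning that it produces a smaller rise on the PhpC background. Since a larger denominator also lowers R, she should report P/V, verify that PL − P is less than L − V, and rule out saturated counts. Repeating the design with γH2AX would strengthen the choice before she pays for sequencing.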